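Trim one residue from a protein's tail, just after its phosphoserine, and binding to the adaptor 14-3-3 can seem to vanish in cells. Yet a synthetic, fully phosphorylated version binds only moderately less well. The trim also hinders the phosphorylation that binding needs.

Likewise, a mutation meant to separate the gene regulator YAP from its partner TEAD also loosens its hold on another partner, SRF. Responses lost through SRF then get credited to TEAD. Both experiments charge two losses to one account.

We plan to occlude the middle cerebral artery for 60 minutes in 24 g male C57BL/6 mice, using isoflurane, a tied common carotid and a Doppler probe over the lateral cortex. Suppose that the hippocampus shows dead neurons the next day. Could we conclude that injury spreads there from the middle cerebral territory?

The tie acts on something shared, so its effects may exceed its purpose.

| Part | Tail | YAP | Mouse |
|---|---|---|---|
| Change | Trim | Mutation | Carotid tie |
| Intended loss | Binding | TEAD contact | Middle cerebral flow |
| Extra loss | Phosphorylation | SRF contact | Posterior cerebral flow |

About half of these mice lack a basilar connection to the posterior cerebral artery. Their hippocampus could die of direct ischemia, unseen by the probe, and you would overstate the spread of injury.

Carotid closure can add posterior infarcts and roughly double the lesion. Repeat the experiment with the common and internal carotids open, entering through the external carotid stump. Temporarily tie the pterygopalatine artery to limit collateral flow, and use a 1.5 mm filament coating, since a long one can block the posterior artery's origin. Findings differ between laboratories, so inspect posterior sections under both procedures before claiming any spread.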